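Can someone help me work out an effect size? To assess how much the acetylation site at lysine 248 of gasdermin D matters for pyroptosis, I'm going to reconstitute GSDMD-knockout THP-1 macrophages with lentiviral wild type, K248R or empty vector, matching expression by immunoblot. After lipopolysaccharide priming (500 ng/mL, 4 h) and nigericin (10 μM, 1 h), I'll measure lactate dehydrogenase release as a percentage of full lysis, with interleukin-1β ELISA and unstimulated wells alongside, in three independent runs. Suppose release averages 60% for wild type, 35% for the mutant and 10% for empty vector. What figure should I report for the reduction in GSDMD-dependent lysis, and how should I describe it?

Report 50%: "At matched expression, K248R reduced GSDMD-dependent LDH release by about half relative to wild type."

Subtracting the empty-vector background leaves 50 percentage points for wild type and 25 for the mutant, so the reduction is (50 − 25)/50. Calculate this within each run and give the mean and spread.

Could arginine itself misplace the protein? It preserves lysine's positive charge and roughly its size, and residue 248 lies in the flexible linker region, away from the main lipid-binding surfaces, so this is unlikely. Your figure measures the substitution's effect in either case. You can describe it as showing that K248 contributes to full pyroptotic lysis, consistent with a role for its acetylation.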